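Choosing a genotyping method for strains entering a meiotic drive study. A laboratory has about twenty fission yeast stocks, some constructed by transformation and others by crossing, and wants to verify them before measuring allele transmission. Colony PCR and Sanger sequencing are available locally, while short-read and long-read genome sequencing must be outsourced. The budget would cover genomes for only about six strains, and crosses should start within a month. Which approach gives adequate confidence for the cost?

Use colony PCR and Sanger sequencing on all twenty stocks, backed by control crosses, and reserve genome sequencing for the few parents on which the conclusions depend. The local checks take about two weeks, so crosses need not wait for outsourced data.

Streak each stock to single colonies and freeze the clone that is tested. Confirm mating type, markers and haploidy, then amplify both junctions of every modification and check that the original allele is absent. Sequence the driver and any tags in full. For a wtf driver, also sequence its closest paralogs, especially antidote-only ones, in both parents of each cross. Place primers in unique flanking DNA, because wtf genes are similar enough to give convincing products from the wrong copy.

Transformed strains can carry tandem or ectopic insertions, so add a PCR spanning the locus and compare two or three independent transformants. Crossed strains can inherit unnoticed drivers or suppressors, especially if their pedigree includes different natural isolates. Even in isogenic crosses, gene conversion can occasionally turn a wtf paralog into a suppressor, so align each to its reference and the driver, looking for copied tracts and altered repeat counts. Replace suspect stocks, or confirm suppression by crossing with and without that locus. A control cross with the same markers but no driver difference should give 50% transmission and good spore viability, but will not reveal a suppressor.

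Sequence about four key parents, keeping the remaining budget for anomalies. Long reads are the better purchase for mixed backgrounds, numerous close paralogs, wtf copy number or rearrangements. Short reads suffice for point mutations and aneuploidy in a uniform laboratory background, but resolve wtf loci poorly. A strain with an uncertain pedigree or a failed control is often cheaper to rebuild than to investigate.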